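Sulfur-modified nucleotides are built into DNA origami to help it survive in serum. A modest share does protect the particles. A heavy share still yields the long scaffold strand, but the particles misfold and degrade readily, possibly because base pairing weakens.

Similarly, nicking DNA on both sides of a repeated yeast gene can add copies. Two strong nicks can add fewer than a strong and a moderate one, perhaps because simultaneous breaks obstruct repair. In both cases, intensifying a helpful treatment eventually costs product.

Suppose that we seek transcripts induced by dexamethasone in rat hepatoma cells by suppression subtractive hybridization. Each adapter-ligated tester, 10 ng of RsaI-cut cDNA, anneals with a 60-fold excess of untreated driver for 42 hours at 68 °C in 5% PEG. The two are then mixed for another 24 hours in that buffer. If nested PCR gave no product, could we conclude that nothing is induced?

One stage is being pushed hard, and a stage taken to its extreme can undermine whatever must follow. Annealing time corresponds to sulfur content or nick strength, and the vulnerable sequel is the second hybridization. Only hybrids bearing both adapters amplify exponentially, and these form from leftover single strands. After 42 hours, so few remain that pairing has nearly stalled. A blank would therefore say nothing about induction.

Unlike the origami, this preparation can keep its aggressive treatment, provided that the next step is driven harder. At constant PEG, exceeding roughly 18 hours can leave no library. Combine the samples without denaturing, raise PEG to 15% by adding 2.5 µl of 55% stock per 10 µl, and hybridize for 24 hours. Confirm that a spiked tester-specific transcript is enriched before interpreting any absence.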